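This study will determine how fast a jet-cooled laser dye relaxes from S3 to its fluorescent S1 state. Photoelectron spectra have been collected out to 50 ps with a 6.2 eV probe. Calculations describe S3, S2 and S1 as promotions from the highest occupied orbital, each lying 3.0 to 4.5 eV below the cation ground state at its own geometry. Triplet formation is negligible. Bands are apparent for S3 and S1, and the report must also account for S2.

All three states have their hole in the highest occupied orbital, so removing the excited electron leads to the cation ground state each time. The probe exceeds the required energy by at least 1.7 eV. Slow intermediates can escape detection when a deeper hole ties them to an inaccessible cation state, notably in triplets without low-lying singlet counterparts. No state in this cascade meets that condition, and we will use the standard analysis without further measurements.

We will subtract the single-pulse backgrounds and fit the spectra globally to sequential kinetics convolved with the measured instrument response. We will check that S3 decay matches S1 growth and estimate uncertainties by resampling whole scans.

Models with and without S2 will then be compared, with residuals examined for overlapping bands and shifts due to vibrational relaxation. We will retain S2 only if its spectrum and lifetime are reproducible. Otherwise we will report a single S1 formation time and conclude that S2, if visited, decays too quickly to build up detectably.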